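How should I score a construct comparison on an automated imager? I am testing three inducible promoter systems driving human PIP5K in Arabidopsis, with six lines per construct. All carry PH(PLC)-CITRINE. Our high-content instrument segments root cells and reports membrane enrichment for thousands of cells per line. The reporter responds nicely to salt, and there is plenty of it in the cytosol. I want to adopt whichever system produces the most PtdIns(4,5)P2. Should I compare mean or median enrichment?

Neither statistic can settle this. In Arabidopsis roots, that reporter can stay cytosolic while an induced human kinase produces a huge increase in PtdIns(4,5)P2. You could miss practically the entire effect, however many cells you segment. The reason is unknown, although endogenous proteins may outcompete the sensor or the lipid may turn over too quickly. Neither your salt response nor spare cytosolic reporter shows that it detects the kinase's product.

Compare the constructs biochemically instead.

1. Include all eighteen lines and the parent, induced and mock-treated. Set up at least three replicates of three seedlings, about six days old.
2. Incubate each sample with 10 µCi of ³²P-orthophosphate for roughly 20 hours. Extract the lipids, separate them by thin-layer chromatography, and read the plates on a phosphorimager. If you cannot use isotopes, find a collaborator or use phosphoinositide mass spectrometry.
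3. Calculate PtdInsP2/total labeled phospholipid, PtdInsP/total labeled phospholipid, and PtdInsP2/PtdInsP. Divide each induced value by its mock value.
4. Retain lines with parent-like mock levels whose PtdInsP2 and ratio repeatedly rise more than the parent's. Start with a twofold threshold, which has not been validated, and adapt it to your replicate variation. Compare promoters on these numbers.
5. Vary dose and duration in the retained lines, checking that product climbs as substrate drops. Use the shortest sufficient induction, since roots can develop defects within 12 hours.

Your imager can still help. Add the PtdIns4P sensor PH(FAPP1) in a separate color, or segregate out the current reporter first, and look for a falling membrane/cytosol ratio. That corroborates kinase activity without quantifying product. Avoid forcing recruitment with brefeldin A, which disturbs trafficking and phosphatase localization.

Remember that ordinary chromatography does not separate isomers and that whole seedlings dilute local changes. Since PtdInsP also declines, later phenotypes cannot be assigned to extra PtdIns(4,5)P2 alone.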